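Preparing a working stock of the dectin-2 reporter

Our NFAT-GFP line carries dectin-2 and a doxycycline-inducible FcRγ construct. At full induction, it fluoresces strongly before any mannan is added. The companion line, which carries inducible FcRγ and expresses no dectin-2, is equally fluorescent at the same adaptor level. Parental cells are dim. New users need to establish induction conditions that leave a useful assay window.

1. Read the controls first, because they determine the remedy. When a bright baseline requires the lectin as well as extra adaptor, it probably reflects recognition of glycans in the culture and calls for prolonged mannose competition against a galactose control. Here, cells without dectin-2 are equally bright. Binding by dectin-2 cannot explain that, so treat it as ordinary background from adaptor overexpression and omit the sugar cultures.
2. Titrate doxycycline downward in both lines, including an uninduced condition. The background follows the adaptor, so reducing its expression is the direct fix.
3. At each level, measure GFP with and without saturating mannan. The companion line reveals any response that does not require dectin-2.
4. Stain for surface dectin-2, since too little FcRγ can limit the receptor's delivery to the membrane.
5. Choose the lowest induction that clearly separates stimulated from untreated cells. This preserves the response while limiting background.
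6. Record that concentration and include untreated wells on every plate, so that later drift is visible.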